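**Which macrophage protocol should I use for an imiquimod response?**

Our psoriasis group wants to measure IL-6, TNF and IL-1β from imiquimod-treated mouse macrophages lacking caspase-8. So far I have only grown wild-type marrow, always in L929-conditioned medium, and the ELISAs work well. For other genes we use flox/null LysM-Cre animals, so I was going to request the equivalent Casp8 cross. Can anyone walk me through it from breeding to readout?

Request flox/flox LysM-Cre mice and buy recombinant M-CSF. Those two choices matter most, because your usual combination can leave you with no deleted macrophages. The suspected reason is that early myeloid progenitors need caspase-8. With only one allele to excise, they may lose it too soon and die, while cells that avoid excision expand. Requiring two excisions may delay the loss to a stage that tolerates it.

1. Breed Casp8 flox/flox LysM-Cre donors, keeping Cre-negative flox/flox littermates as controls.
2. Put the marrow in DMEM containing 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate, antibiotics and **100 ng/mL recombinant M-CSF**. That is roughly five times the usual amount. Reduce it only after comparing both yield and deletion.
3. Move the cells to six-well plates on day 6, at 1.75 million per well.
4. Check the differentiated cells by PCR and immunoblot, since appearance cannot reveal escapers. Compare cell numbers and macrophage markers with controls.
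5. Add 5 µg/mL imiquimod on day 7, leaving some wells untreated. For RIPK1 dependence, give parallel wells 30 µM necrostatin-1 at the same moment.
6. Take samples after 3, 6 and 12 hours for cytokines and LDH. Background death is higher in deficient cultures.

Expect IL-6 and TNF to rise, IL-10 and IL-12/23p40 to fall, and IL-1β to appear without added ATP.

Resist blocking necroptosis throughout as insurance, because necrostatin-1 and Ripk3 deletion each hide much of this response. Z-IETD-FMK is no shortcut either, as it does not mimic the knockout's gene expression.

This does not work in everyone's hands, and neither the explanation nor the need for so much M-CSF has been tested directly. Try the whole recipe on a few donors first. If yield or deletion stays poor, consider a Ripk3- or Mlkl-deficient background with matched controls, accepting that the phenotype may change. The recipe does not cover germline or early hematopoietic deletion.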